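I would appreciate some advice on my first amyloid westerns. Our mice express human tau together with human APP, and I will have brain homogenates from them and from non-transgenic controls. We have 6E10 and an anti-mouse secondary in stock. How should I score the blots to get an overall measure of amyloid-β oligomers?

Leave any band around 55 kDa out of your overall measure, scoring the others one at a time. Such a band occurs in hippocampus from PS19 tau mice, which make no human amyloid-β, so watch for it in your line. Comparison with non-transgenic mice alone could make it look like an oligomer. The source is unproven: 6E10 binding tau is more likely, but your secondary may detect mouse IgG. If that band matters, add matched tau-only and secondary-only controls, and include it only after an end-specific antibody establishes that it is amyloid-β.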